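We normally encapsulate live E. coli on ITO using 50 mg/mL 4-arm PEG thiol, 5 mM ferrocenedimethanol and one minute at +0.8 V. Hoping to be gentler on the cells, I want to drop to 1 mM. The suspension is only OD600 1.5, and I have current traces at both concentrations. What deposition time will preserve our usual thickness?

Most people would integrate the traces and match the charge, but expect very little gel that way. Under about 2 mM, cells probably consume oxidized mediator nearly as fast as it arrives, recycling it without making crosslinks. Your modest density offers no protection.

Stay at 5 mM, where a minute gives roughly 60 µm. If you must go lower, try 3 and 4 mM with cells present for 10–120 s, and measure rinsed thickness. Accept a concentration only if thickness rises with charge, then adjust time. Much longer dilute runs remain untested.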